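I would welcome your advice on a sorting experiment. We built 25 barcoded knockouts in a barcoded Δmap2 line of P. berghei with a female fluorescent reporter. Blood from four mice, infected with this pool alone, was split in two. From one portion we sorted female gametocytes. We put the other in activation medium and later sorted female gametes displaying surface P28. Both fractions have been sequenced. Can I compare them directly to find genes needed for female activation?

You can, and a paired comparison is the right plan. I would question Δmap2 if you were crossing it to Δnek4 males and collecting oocysts or sporozoites. At those stages its barcode tends to slip below 50% and vary between replicates, and Δhap2 is the safer choice. Your cultures contain only the male-sterile pool, so nothing fertilizes the females. An effect that appears after fertilization has no opportunity to distort these counts.

Within each fraction, express every target as a proportion of all target reads. For each mouse, divide its proportion among P28-positive gametes by its proportion among female gametocytes, and take log2. Using gametocytes as the reference keeps a shortage of females from being mistaken for failed activation.

Rank the genes by their average score, requiring agreement among mice and treating very scarce mutants cautiously. Then make clonal knockouts of the strongest candidates and examine rounding up and egress, since loss of surface P28 could also reflect a defect in producing that marker. Your current line can stay.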